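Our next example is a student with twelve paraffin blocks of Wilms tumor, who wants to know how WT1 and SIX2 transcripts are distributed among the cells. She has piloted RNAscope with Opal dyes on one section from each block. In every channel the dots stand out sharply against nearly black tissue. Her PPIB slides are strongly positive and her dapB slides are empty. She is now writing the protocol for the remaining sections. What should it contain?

Fixed kidney tumor and fluorescent detection should make you think about autofluorescence. When the tissue's own glow hides the dots, an alkaline peroxide photobleach can help, and then its position matters. You would put it between AMP3 and the first HRP reagent, because treating the section before hybridization impairs staining, while treating it after detection can destroy the dyes.

But look at what she saw. Every block gave sharp dots on nearly black tissue. She has no troublesome background to remove. A bleach would add handling, and nobody can promise that it costs no signal even when it is properly timed.

So she writes down the ordinary protocol. She does the usual pretreatment, with the kit's peroxide block, target retrieval and protease. That block stays because it suppresses endogenous peroxidase, which is a separate job. She hybridizes, applies the three amplifiers, and develops each channel with its HRP reagent, dye and blocker. Then she counterstains, mounts and counts, keeping her positive and negative controls in each run.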